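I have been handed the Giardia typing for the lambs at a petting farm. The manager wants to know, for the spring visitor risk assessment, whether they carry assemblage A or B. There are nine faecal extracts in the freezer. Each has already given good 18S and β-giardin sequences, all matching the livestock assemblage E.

E is there, but would I have seen B beside it? These PCRs can favour one assemblage, and in pets both often miss B while giving clean, matching traces. I cannot assume they do better in lambs, so I am entering "undetermined" nine times.

I will run glutamate dehydrogenase on everything. Lacking good evidence for sheep, I will also test my panel on E DNA spiked with A or B. Any reliable A or B counts as positive. "None detected" requires successful assays that can uncover both, and failures stay undetermined.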